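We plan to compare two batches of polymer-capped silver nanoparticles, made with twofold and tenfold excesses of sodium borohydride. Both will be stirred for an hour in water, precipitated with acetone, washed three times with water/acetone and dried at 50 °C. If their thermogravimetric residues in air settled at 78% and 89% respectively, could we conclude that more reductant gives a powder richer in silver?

You would be reading a change in a sum as a change in one of its terms. When a second contributor goes unrecognised, its share is awarded to the first. Binding studies have a similar accounting problem: certain enzymes packed on a sensor chip seem to release their ligand too readily, probably because loss by cleavage is scored as ordinary release.

Your second term is sodium borate. It forms from borohydride, comes down with acetone despite repeated washing, and remains after the polymer burns. The tenfold batch has more available to carry over, so you could mistake a saltier powder for a richer one. Identical washing does not cancel that.

Those plateaus would establish only maximum silver contents of 78% and 89%, and would not rank the batches. Digest a weighed portion of each in nitric acid and compare them by atomic absorption or plasma emission. To identify crystalline borate, record X-ray patterns from 5 to 90° 2θ with copper radiation, looking below silver's first peak near 38°.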